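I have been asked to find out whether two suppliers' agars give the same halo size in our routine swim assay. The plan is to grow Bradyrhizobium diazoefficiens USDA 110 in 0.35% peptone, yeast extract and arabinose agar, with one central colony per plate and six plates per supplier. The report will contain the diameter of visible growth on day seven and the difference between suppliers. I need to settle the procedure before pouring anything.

I will measure the visible halos with a ruler and compare their diameters in the usual way.

I did pause over the clear agar. When this strain grows four colonies to a plate, agar 4 mm beyond the visible edge holds about 10⁷ CFU/ml, and my single colonies could have unseen cells around them too. That would matter if I meant to say where the bacteria end, estimate the whole population or use nearby agar as a cell-free control. Any of those would call for viable counts against an uninoculated plate. My report, though, concerns the diameter of visible growth. Cells too sparse to see do not alter that number, however far out they lie.

What I need is consistent handling.

1. I will make one batch of nutrient base, divide it and add each supplier's agar at 0.35%.
2. I will pour equal volumes and let all twelve plates set for the same time, since differences in moisture affect spreading.
3. I will inoculate each centre with the same volume of one culture, at the same depth.
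4. I will code the plates and incubate them upright and level, with the two groups mixed on one shelf.
5. On day seven, I will measure two perpendicular diameters per halo under the same lighting, using the same criterion for the edge. Their average gives one value per plate.
6. I will decode the plates, calculate each supplier's mean and standard deviation, and report the difference with a confidence interval, noting that it applies to these preparations.

The column heading will read "diameter of visible growth", which is exactly what was requested. Counting cells outside the halos would add nothing to that comparison, so I will pour the twelve plates and go ahead with the ruler.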